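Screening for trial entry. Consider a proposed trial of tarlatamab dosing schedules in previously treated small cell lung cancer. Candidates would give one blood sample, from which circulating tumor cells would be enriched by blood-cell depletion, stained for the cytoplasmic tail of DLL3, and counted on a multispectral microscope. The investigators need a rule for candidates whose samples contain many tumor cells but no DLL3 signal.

Automatic exclusion would lose some people who could benefit. Although roughly three quarters of low scorers progress, tumors can respond despite abundant negative cells. Altered splicing probably disrupts detection of the tail while preserving the extracellular domain, where tarlatamab binds.

Record these samples as "cytoplasmic epitope not detected". Divide reserved cells between the tail antibody and a validated extracellular antibody, including positive and negative lines. If both stains are negative, consider tissue testing, because expression varies within tumors. The rule should refer such candidates for further testing before eligibility is decided.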